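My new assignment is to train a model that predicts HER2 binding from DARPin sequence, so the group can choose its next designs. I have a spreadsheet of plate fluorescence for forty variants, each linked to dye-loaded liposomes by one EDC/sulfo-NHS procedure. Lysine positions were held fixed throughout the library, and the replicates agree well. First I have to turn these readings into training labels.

Ordinarily I'd label dim variants as nonbinders, but that could teach the model coupling chemistry. Despite fixed lysines, other substitutions can reproducibly wipe out a real binder's signal, probably through lower loading or a hidden binding face. I'll mark those rows unresolved and request a rerun of the panel, parent included. Each protein needs the same Avi-tag away from its binding face, BirA biotinylation, free biotin removal, and matched loading on a shared streptavidin liposome stock, without exceeding the signal peak. I'll train on those readings and call them avidity scores.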